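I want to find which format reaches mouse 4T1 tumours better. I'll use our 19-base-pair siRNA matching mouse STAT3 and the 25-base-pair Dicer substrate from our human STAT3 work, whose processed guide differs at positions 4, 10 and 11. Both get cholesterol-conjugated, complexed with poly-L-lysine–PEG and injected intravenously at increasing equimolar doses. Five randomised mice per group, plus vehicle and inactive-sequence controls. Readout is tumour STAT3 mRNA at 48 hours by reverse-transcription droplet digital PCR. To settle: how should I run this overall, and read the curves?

Knockdown reflects both how much RNA reaches the cytoplasm and how well its guide works once there, so it only compares delivery if the guides have similar activity. A difference of even a few fold could shift a dose curve as much as the format does, and here I expect a much larger one.

Your tumours express mouse STAT3, as does their host stroma. Since the siRNA matches mouse, I take the Dicer substrate's three differences to be mismatches against that transcript. Position 4 lies in the seed, which drives target recognition, and positions 10 and 11 flank the bond that Argonaute 2 cuts. Together, those mismatches should essentially abolish cleavage. Residual microRNA-like repression is unlikely to help much with a damaged seed, and raising the dose won't restore the pairing. Your inactive controls will reveal nonspecific effects, but cannot correct for this.

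As planned, you would probably see dose-dependent knockdown with the siRNA and a nearly flat Dicer-substrate curve, even if both reached the tumour equally well. That would tell you nothing about their relative delivery.

Before using mice, redesign the Dicer substrate so that processing yields the same mouse-matched guide as the siRNA, with comparable modifications and cholesterol placement. Transfect both into 4T1 cells across a dose range, and compare potency and duration through at least 48 hours. Then run your equimolar series with vehicle and an inactive control for each format, normalising STAT3 to stable reference transcripts. Compare the dose giving half-maximal knockdown and the plateau. A leftward shift beyond any potency difference seen in culture supports better functional delivery, while the plateau mainly reflects the share of STAT3-expressing cells reached. If you mean physical arrival in the tumour, measure guide strand per milligram of perfused tissue as well, using a separate standard curve for each construct.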